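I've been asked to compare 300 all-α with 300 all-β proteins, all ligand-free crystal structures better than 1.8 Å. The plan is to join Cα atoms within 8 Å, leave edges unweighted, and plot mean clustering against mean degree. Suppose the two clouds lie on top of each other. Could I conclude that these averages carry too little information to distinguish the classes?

Coordinate error is the obvious worry, but at this resolution it is far too small to blur a helix into a strand.

What bothers me more is judging a statistic after only one setting of the step that feeds it. If that step admits too much, the distinction can vanish before anything is averaged. My 8 Å radius does this, probably by closing triangles in sheets as well as helices. I should expect overlap, and I'd be tempted to blame it on the averages discarding sequence separation.

That would be wrong, because the same two averages distinguish these classes near 5.5 Å. I can't just tighten freely, either, since at 5.0 Å clustering nearly disappears and the classes swap places. I'll scan 5.0 to 8.5 Å, in 0.1 Å steps below 6 Å, with sequence neighbours retained. I'll pick the cutoff by logistic regression on training proteins, score both classes on held-out families, and attribute any overlap only to the cutoffs I tested.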